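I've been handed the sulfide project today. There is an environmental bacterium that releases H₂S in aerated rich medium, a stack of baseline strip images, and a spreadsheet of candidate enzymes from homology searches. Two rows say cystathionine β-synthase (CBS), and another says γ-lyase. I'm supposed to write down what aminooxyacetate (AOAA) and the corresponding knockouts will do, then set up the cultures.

My first impulse is to put "decrease" beside everything, but I need to know what those two CBS rows actually catalyze. They could easily be CysK and CysM, which spend sulfide to make cysteine.

Would that make AOAA inert? No, it attacks pyridoxal phosphate, and they need that cofactor too. The strips show whatever escapes consumption. If the lyase keeps running while I block a consumer, I should get more H₂S. So, if the annotations agree, I'll put "increase" beside AOAA and the cysK knockout, and "decrease" beside the lyase knockout. I shouldn't assume rich medium makes the sink negligible.

I'll start at 50 μM against untreated cultures, using 2% lead acetate strips for about 20 hours. I need unsaturated controls, density normalization and methylene blue numbers. Then I'll titrate, watching for lyase inhibition at higher doses.

I'm borrowing an inferred mechanism from one species, *Shewanella oneidensis*, so I want my own checks. Complementation should undo the knockout's rise, and AOAA should barely move that knockout. If either row is a real CBS, a decrease is back on the table.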